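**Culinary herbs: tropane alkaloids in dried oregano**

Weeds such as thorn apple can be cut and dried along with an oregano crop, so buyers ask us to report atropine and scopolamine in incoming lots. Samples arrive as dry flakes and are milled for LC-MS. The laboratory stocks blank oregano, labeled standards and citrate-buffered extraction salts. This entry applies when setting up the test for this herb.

1. Add labeled standards to 2.5 g of powder and **do not add water**. In spiked tea, the customary wetting markedly reduces signal, probably because the alkaloids are charged at citrate pH and remain in the discarded aqueous phase.
2. Vortex with 20 mL of acetonitrile, then shake for 30 minutes, which helps extract both compounds.
3. Add 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate (4:1:1:0.5). Vortex, then spin at 3,600 × g for five minutes to settle the solids.
4. Treat 6 mL with 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate to remove interferences and moisture, and spin again.
5. Concentrate by drying 5 mL under nitrogen at 40 °C, redissolving in 250 µL of methanol and filtering.
6. Compare uncorrected peak areas from spiked oregano extracted dry and wet, with equal acetonitrile volumes, because the evidence is limited and comes from tea. Adopt wetting only if it does better.
7. Check naturally contaminated material against an acidified aqueous methanol extraction, since weed fragments may release alkaloids less readily than spikes.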